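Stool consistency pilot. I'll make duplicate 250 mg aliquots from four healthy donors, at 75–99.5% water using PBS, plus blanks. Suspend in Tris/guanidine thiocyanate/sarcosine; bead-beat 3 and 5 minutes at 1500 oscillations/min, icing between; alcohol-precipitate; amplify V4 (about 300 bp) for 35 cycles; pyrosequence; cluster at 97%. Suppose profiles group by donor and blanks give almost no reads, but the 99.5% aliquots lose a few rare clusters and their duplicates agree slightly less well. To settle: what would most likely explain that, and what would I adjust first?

My reads reflect the proportions of templates entering PCR, so adding PBS alone shouldn't change composition. It does cut solids from 62.5 mg to 1.25 mg, a fiftyfold drop. That still leaves roughly a hundred million bacteria or more, so any bottleneck would arise later, through poor precipitation of dilute DNA and the small fraction amplified.

Could reagent contamination be displacing rare clusters after 35 cycles? Nearly empty blanks and grouping by donor argue against it. Could eight minutes of beating shear the dilute DNA too far? Fragments would need to approach 300 bp, whereas beating usually leaves kilobase lengths.

If dilution had no effect at all, I'd still see rare clusters flicker through read sampling, but equally across water contents at equal depth. I'd therefore make the comparison at matched read counts.

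My likeliest explanation is lower recovered template, causing mild random dropout and amplification noise while leaving the community profile intact. I'd first increase the solids extracted from watery samples by spinning down a larger volume, since about 2.5 g at 99.5% water gives ten times the input. I'd then equalise DNA going into PCR, adding a precipitation carrier if recovery is poor, and leave the beating unchanged.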